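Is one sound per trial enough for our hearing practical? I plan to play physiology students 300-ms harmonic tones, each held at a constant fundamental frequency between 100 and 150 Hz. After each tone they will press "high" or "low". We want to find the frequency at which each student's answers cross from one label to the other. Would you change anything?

**Best answer:** One sound is enough. Single labels cause trouble when people judge a sweep's direction. They call shallow sweeps "up" or "down" partly by overall height, even with randomised base frequencies, and cochlear implant users often call steep falls "up". Those experiments are better run as odd-one-out tasks with sweeps sharing one range.

Your tones are constant, though, and height is exactly what you want judged. Shuffle the tones, plot the proportion of "high" answers against frequency, and take each student's 50% point as their boundary for this set.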